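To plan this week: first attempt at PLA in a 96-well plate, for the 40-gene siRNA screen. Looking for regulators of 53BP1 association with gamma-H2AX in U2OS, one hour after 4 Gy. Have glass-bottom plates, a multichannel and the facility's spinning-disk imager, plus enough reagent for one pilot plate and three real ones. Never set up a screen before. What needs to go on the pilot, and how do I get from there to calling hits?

I'll use the pilot to check that controls separate cleanly across the plate, then run all 40 genes on each real plate as three independent replicates.

1. I'll use the inner 60 wells, with PBS around them to limit evaporation. The pilot gets 12 scattered wells each of non-targeting siRNA and siRNF8 or siRNF168, which should block 53BP1 recruitment while sparing gamma-H2AX. Six each go to si53BP1, ATM inhibitor, single-antibody controls and a transfection-killing control such as siPLK1. The last 12 test two further antibody dilutions on non-targeting and positive controls.
2. Irradiation hits the whole plate, so unirradiated controls need a separate small one, with reagent set aside.
3. I'll start with about 3,000 cells per well, reverse transfect with 10 to 20 nM pooled siRNA, irradiate at 48 to 72 hours and fix an hour later in 4% formaldehyde. PLA needs about 40 µl per well, plus multichannel dead volume, and wells must never dry. Amplification time must match across plates, since it affects dot size.
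4. I'll take short, unsaturated stacks at 40x with fixed settings, aiming for 500 nuclei per well. CellProfiler can give dot count, dot area, integrated PLA intensity and DAPI content per nucleus. Proteins gathering into foci may give larger dots without giving more, so I'll use one threshold and keep large dots unsplit. If dots run together across the nucleus, I'll dilute the primaries.
5. Labs differ on whether counts track clustering, so I'll check all three PLA measures on the pilot and commit to whichever most reproducibly separates irradiated non-targeting wells from the unirradiated and siRNF8 or siRNF168 controls. I'll proceed if its Z-prime, calculated from well averages, is around 0.3 or better, ideally 0.5. Otherwise I'll fix transfection or staining before spending a real plate.
6. Each real plate gets 40 genes, ten non-targeting wells, six positive controls and four si53BP1 wells, with positions reshuffled. I'll normalise to that plate's non-targeting wells, since a selected gene list may contain many hits.
7. My provisional hit threshold is three non-targeting standard deviations, in the same direction on at least two plates. I'll flag wells with halved cell counts or shifted DNA profiles, because cell cycle affects 53BP1 recruitment.

Hits then need individual siRNAs, confirmed knockdown and ordinary staining for both markers, to distinguish altered recruitment from altered gamma-H2AX or 53BP1 levels.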